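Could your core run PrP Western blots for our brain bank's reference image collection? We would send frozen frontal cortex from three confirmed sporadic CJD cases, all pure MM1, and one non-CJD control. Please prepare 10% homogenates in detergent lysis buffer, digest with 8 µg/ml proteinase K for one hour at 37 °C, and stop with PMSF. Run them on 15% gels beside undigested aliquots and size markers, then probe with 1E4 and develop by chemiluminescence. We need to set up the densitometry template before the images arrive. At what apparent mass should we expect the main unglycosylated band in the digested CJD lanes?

What does proteinase K leave from MM1 prion protein? Most of the resistant core starts near residue 82. Its unglycosylated form runs at about 21 kDa. Type 2 starts near residue 97 and runs at about 19 kDa. With 3F4 and a thorough digest, I would simply answer 21.

Is this digest thorough? No, 8 µg/ml is mild for a 10% brain homogenate. I expect ragged ends, including minor shorter fragments that stronger digestion would destroy. Some normal PrP may survive too, though the control lane should reveal that. Could the cases contain true type 2? They are confirmed pure MM1, so I set that aside. A 15% gel should separate the relevant sizes well enough.

Which fragments will the antibody actually show? 1E4 recognises roughly residues 97 to 108. That sequence is present in the type 1 core. But 1E4 binds much better when the residues just upstream have been removed. This is why it prefers type 2 and detects ordinary type 1 poorly. The abundant 21 kDa fragment may therefore look faint. A small pool trimmed closer to the epitope could give the stronger signal, and mild digestion would help preserve that pool.

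Where would those fragments run? They have lost roughly ten to fifteen more residues, so they should sit one to two kilodaltons lower. They could resemble type 2 without the diagnosis being wrong. That matters for a reference collection.

I expect the main visible unglycosylated band at about 19 to 20 kDa, with a weaker or absent band at 21 kDa. I am confident about the antibody's preference, but only moderately sure which band will dominate. I would set the template for 19 to 20 kDa and keep a separate 21 kDa box. Before labelling the images as typical MM1, run the same digests on a parallel blot with 3F4.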